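When does a treatment do more than it was asked to? Biochemists use EDTA to pull part of an enzyme off cyanobacterial membranes, releasing a brake on photosynthetic electron flow. It also removes the loosely attached antennae that gather light. In dim light the two effects partly cancel, so the brake looks weaker than it is.

The difficulty is a general one. A procedure chosen for one purpose acts on the entire specimen, and whatever sits lightly on the outside is liable to leave unannounced.

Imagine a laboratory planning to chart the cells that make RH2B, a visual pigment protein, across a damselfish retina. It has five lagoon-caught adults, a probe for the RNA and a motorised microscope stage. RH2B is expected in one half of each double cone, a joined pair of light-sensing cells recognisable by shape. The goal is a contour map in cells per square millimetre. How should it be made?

The obvious route is to label the RNA in the whole retina, by in situ hybridization, and count glowing cells. But cones project from the retina much as antennae do from a membrane, and the processing that admits the probe apparently dislodges some. Counts can run low, and uneven losses can move the map's summit to the wrong place.

The biochemist can add purified antennae back. Nobody can replace missing cones, and there is no general correction factor, so the counting needs a retina spared the treatment. Mark the orientation of both eyes, and hybridize one to confirm, in intact patches throughout, that virtually every double cone has one RH2B member. Simply fix and mount the other, photoreceptors upward. Count its pairs at about 200 evenly spaced sites from a random start, scoring each pair once, divide by the counting frame's area, and draw the contours from those values.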